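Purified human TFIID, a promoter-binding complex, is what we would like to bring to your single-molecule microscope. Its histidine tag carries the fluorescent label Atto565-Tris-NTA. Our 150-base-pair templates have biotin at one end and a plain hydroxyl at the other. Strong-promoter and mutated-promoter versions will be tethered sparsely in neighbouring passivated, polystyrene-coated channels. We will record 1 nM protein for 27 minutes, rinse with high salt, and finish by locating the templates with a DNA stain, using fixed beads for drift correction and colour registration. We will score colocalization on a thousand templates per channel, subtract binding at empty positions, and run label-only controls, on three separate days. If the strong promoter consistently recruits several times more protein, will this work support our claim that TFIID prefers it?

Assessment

Tris-NTA holds the dye on the histidine tag noncovalently, so over 27 minutes some label may leave TFIID, and some will bleach. Both losses make bound protein invisible and could distort residence times. However, the same labelled preparation enters both channels, and losing signal during long visits would tend to shrink the advantage of the better promoter. Free label sticking to DNA or polystyrene is covered by our label-only controls.

The protein itself can land on the coating, along the DNA, or at the free end. Binding at empty positions measures the first, and sparse tethering keeps chance overlaps rare. The other two are shared by both templates, whose free ends carry only a hydroxyl, with no dye to attract protein. Adding the same background to both pulls their ratio towards one, so signals of eight and one, with two added to each, become ten and three. Protein lost to the walls could lower the concentration in one channel, but a severalfold imbalance favouring the same template on three days is implausible in neighbouring channels prepared alike.

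The high-salt rinse then removes protein while biotin tethers and a 150-base-pair duplex stay intact. Because the stain arrives after recording, it cannot influence recruitment, and stripping the protein first makes it unlikely that occupied templates will stain differently. Any template we lose or miss could be counted as empty surface, slightly raising the background where binding is strongest, which again works against a preference. The beads let us map the final positions back onto the movie.

As for counting, even 100 occupied templates against 25, out of a thousand each, gives a difference of 75 with a sampling error near 11. The separate days test the variation between runs that those counts cannot capture.

A consistent severalfold excess would give us strong support for the claim that TFIID prefers the strong promoter under these conditions. I am confident in the design, so bring the protein and proceed as planned.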